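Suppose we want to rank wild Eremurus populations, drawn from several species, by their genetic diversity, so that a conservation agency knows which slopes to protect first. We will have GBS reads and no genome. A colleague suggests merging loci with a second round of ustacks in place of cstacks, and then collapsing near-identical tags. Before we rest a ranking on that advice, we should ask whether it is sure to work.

For recovering shared tags where cstacks drops them, yes. In a multi-species plant panel, cstacks can miss most of them without warning. Put every plant's consensus sequences, labelled by sample, into one artificial FASTQ file and run ustacks with -m 1. Keep tags present in half the plants, compare them by blastn, and retain one per group at 98% identity or above, since near-duplicates hide SNPs.

Whether the additional tags give accurate genotypes has yet to be shown. So we will build our reference this way, and screen for repeats and excess heterozygosity before ranking populations.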